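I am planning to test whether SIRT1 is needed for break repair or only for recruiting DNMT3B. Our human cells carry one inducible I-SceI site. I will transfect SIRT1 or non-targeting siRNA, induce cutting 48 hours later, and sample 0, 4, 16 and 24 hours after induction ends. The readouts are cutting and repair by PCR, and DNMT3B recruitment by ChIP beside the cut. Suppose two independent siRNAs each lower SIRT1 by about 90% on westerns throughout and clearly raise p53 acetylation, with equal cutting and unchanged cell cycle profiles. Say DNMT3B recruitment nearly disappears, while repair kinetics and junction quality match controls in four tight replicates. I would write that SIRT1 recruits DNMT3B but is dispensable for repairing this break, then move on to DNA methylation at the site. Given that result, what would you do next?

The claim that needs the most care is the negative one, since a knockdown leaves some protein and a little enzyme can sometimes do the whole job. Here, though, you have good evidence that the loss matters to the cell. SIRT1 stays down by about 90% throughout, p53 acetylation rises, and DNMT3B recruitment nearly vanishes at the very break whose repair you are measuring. Does a loss that matters for those outcomes also suffice to test repair? Each cell has only one cut to supply, and a tenth of its SIRT1 could be far more than that takes. Total protein and p53 acetylation cannot tell you what is bound there. DNMT3B is a local readout, but a modest drop or delay in SIRT1 binding might abolish its recruitment while leaving enough for repair. You could therefore get these same tight results whether repair needs SIRT1 or not.

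I would leave out "dispensable" and report only that this degree of depletion impairs DNMT3B recruitment without detectably changing repair. Since you are already preparing chromatin, add ChIP beside the cut for SIRT1 and for acetylated H4K16, which it deacetylates, with IgG and total histone controls. Compare both siRNAs with the non-targeting control in uncut cells and at all four times, so that late recruitment cannot slip past.

If SIRT1 accumulates or the acetylation subsides, residual activity remains plausible, and you should repeat these measurements and the repair assay in a knockout. The stronger claim is justified once repair stays normal with SIRT1 near background and acetylation elevated throughout.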